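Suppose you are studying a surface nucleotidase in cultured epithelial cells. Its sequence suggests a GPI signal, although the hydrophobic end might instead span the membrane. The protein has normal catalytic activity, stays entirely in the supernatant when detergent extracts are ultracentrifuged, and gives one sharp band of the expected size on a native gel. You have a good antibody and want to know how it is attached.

We will use Triton X-114 partitioning and the anchor-cleaving phospholipase PIPLC. Before starting, ask whether the detergent can reach the lipid. With misfolded, aggregated proteins, some anchored material stays aqueous, probably because the lipid is buried. For those, you denature in 3 M guanidine first and wash it out before digestion. But our protein is active, soluble, and of the expected size. We can run the ordinary native assay.

Take a 35-mm well and add 400 µL of 2% Triton X-114 in PBS at pH 7.4. Give it half an hour on ice, then remove debris with two minutes at 16,000 × g and 4°C. Warm the supernatant to 37°C for ten minutes and centrifuge, unchilled, for ten minutes at 21,000 × g. You now have two layers. Save the upper, aqueous one for your gel.

Dilute the lower layer about twelvefold with 0.1% Triton X-114 in PBS and cool it until it clears. Divide it between two tubes, and put 8 U of PIPLC into one. Leave both at room temperature for two and a half hours, then warm and spin as before. Add 30 µg of carrier BSA to every phase, precipitate with methanol and chloroform, boil in SDS sample buffer, and blot the same proportion of each.

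Why do we need two tubes? Both kinds of attachment can carry a protein into detergent, so only a change caused by the enzyme identifies an anchor. Watch for the detergent band to fade. Do not expect an equal gain on the aqueous side, because the cleaved protein sticks poorly to PVDF. Slightly slower migration is further support.

Finally, probe for an endogenous protein you know is anchored. If it has not moved, check your enzyme. If both it and the nucleotidase leave the detergent, you have good evidence for a GPI anchor.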